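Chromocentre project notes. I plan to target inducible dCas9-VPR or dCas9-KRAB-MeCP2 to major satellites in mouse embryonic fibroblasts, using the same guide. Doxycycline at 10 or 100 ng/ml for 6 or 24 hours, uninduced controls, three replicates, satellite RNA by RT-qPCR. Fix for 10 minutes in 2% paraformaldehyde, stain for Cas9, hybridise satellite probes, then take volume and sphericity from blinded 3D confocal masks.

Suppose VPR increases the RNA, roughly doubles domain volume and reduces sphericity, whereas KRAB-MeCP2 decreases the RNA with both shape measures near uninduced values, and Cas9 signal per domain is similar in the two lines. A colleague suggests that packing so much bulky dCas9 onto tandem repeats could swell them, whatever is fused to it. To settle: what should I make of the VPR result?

The masks report the space occupied by hybridised satellite DNA above an intensity threshold. They would enlarge if the chromatin unfolded, whether through the activator's action or through crowding by bound protein. The colleague's mechanism is reasonable, since dCas9 is large, opens the duplex where it binds and has very many potential sites in a chromocentre.

If VPR contributed nothing and loading alone doubled the volume, however, both lines should swell. They share a guide, carry similarly bulky fusions and show similar Cas9 signal per domain, yet the KRAB-MeCP2 domains stay near uninduced values. That fusion is evidently engaging its target, because satellite RNA falls. Repressor-driven compaction could conceal some swelling, but to rescue the bulk explanation it would have to cancel a twofold expansion almost exactly and restore sphericity too. A small hidden contribution is possible, while one large enough to explain the result is unlikely.

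The masks could also grow because opened chromatin admits more probe, pushing a brighter edge above threshold. Doubling the volume requires roughly a 26% increase in linear size, so thresholding could affect the exact figure for small domains. But a brighter compact body would remain much the same shape, whereas these become less spherical, and greater probe access specific to VPR would itself point to altered chromatin.

The VPR result is best read as activator-dependent decompaction and distortion of chromocentres, accompanied by increased satellite transcription. The KRAB-MeCP2 line already supplies the relevant comparison against dCas9 bulk, so the plan can proceed as written. The conclusion concerns the effect of recruiting VPR, and leaves open whether the RNA itself or the accompanying chromatin remodelling drives the change in shape.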